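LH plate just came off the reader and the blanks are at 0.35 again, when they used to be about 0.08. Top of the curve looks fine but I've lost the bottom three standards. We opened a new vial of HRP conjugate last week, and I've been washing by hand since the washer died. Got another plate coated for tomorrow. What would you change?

I'd wash harder and use less conjugate tomorrow. Hand washing is my first suspect, because leftover HRP lifts the blanks and buries the low standards, but a stronger new vial would look much the same.

- Wash five or six times with 300 µL per well of your usual buffer containing 0.05 percent Tween 20, soaking for 30 to 60 seconds each time. Flick out and bang the plate on fresh paper towel between washes, without letting it dry. The wash after the conjugate matters most.
- Check the new vial's concentration, lot and reconstitution against the old one, and dilute it fresh. If you have to guess, use half the current concentration.
- Make fresh wash and blocking buffers, and use a clean reservoir for the substrate. It should be essentially colourless going on, and OPD should be made just before use.

Look at today's blank replicates for a clue. Scattered values point to washing, whereas a tight 0.35 points to conjugate or another reagent.

If the samples are precious, use tomorrow's plate as a test. Run blanks, the bottom three standards and one high standard in duplicate, with conjugate at the current concentration, a half and a quarter. Do that twice, giving one set your present wash and the other the longer wash. Add a few wells without conjugate, which should read close to bare substrate. Choose the condition that brings the blanks to about 0.1 and best separates the lowest standard from them, keeping development time the same.

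If the wells without conjugate are high, replace the substrate. If they are clean but neither change helps, the new conjugate may be binding your capture antibody or blocker, so try another lot or a cross-adsorbed one.

Samples in the upper part of today's curve may be usable if your controls pass, but rerun the low ones, since subtracting the blank won't restore the lost sensitivity.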